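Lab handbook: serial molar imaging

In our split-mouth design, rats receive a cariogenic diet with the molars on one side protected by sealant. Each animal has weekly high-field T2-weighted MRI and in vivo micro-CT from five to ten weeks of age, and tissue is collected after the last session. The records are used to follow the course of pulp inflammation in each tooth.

1. Stage both sides by micro-CT at every visit, because sealed teeth must be confirmed sound. Separate the week-five scans, when apices may be open.

2. Map brightness on the sound side each week. Healthy horns are nearly always bright and moderate caries looks similar, so never date onset from a bright horn.

3. Log the first visit when brightness extends further through the coronal pulp on adjacent slices. Advancing inflammation enlarges the area without detectably lifting the peak.

4. Log new darkness around an exposure as probable severe inflammation, since a falling curve is easily mistaken for healing.

5. Divide the pulp maximum beneath the lesion by the same-slice deep masseter maximum to compare sessions. Maxima resist dentin contamination, and small regions keep dark zones visible. Check muscle T2 maps, because a drifting reference would mimic change.

6. Test your calls on unused sound teeth and terminal CD43 and CD68 staining, because their accuracy is not established. Dating the earliest pulpitis requires tissue from earlier ages.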